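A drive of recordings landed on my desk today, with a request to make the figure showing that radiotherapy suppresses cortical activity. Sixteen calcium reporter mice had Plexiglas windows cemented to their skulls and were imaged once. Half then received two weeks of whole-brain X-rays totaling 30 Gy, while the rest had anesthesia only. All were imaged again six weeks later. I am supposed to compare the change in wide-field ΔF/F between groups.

These animals wore their windows during treatment, which limits what I can claim. X-rays can impair the clarity of that assembly, so a weaker signal might come from the implant, the cortex, or both. Neither the first recordings nor the anesthesia group includes an irradiated window, and subtracting them settles nothing.

I will examine raw brightness, reflectance, and vessel edges wherever acquisition settings match, then look at hemoglobin-corrected spectra. Selective loss in one band above the noise would hint at real injury, while a flat reduction would suggest optics. Those are only clues. The window effect is poorly characterized, and I can neither correct for it nor blame everything on it.

For the claim itself, we need electrophysiology or a new experiment. I will propose randomizing mice of one age, irradiating or sham-treating them first, and attaching windows once they are fit, perhaps a week or two later. Unirradiated animals imaged on the same days will stand in for the baseline. Until then, my caption will say that optical and neural changes cannot be separated.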